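A control that produces some of the measured effect takes that much away from the answer. Consider bacteria engineered to catch non-infectious virus particles by their envelope protein. Particles lacking that protein seem an ideal blank, yet they can stick anyway, probably through sugar-bearing proteins. Subtracting them understates capture. Removing one known function doesn't guarantee an inert object.

**Exercise**

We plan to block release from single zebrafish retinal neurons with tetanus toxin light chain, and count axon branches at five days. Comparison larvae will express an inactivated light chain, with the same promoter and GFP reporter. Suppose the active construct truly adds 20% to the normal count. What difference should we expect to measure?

**Solution**

Expect 20% only if the comparator does nothing. Like the stripped particle, the inactivated chain is a disabled copy serving as zero. If it added 5%, the measured gap would be just 15% of the normal count.

In Drosophila, the inactivated version, IMPTNT-V, can slightly alter branching and may retain activity. In fish this is only a suspicion, so test it. Raise GFP-only larvae alongside the others, compare each toxin construct with them, and then compare the two constructs, giving confidence intervals throughout. If the inactivated group falls between the other two, take the total effect from the GFP-only comparison.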